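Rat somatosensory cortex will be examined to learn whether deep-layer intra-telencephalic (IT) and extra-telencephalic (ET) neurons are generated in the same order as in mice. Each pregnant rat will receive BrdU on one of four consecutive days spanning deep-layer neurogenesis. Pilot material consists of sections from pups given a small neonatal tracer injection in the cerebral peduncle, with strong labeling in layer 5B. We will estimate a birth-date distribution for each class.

The conventional analysis treats every neuron without peduncle tracer as IT, but tracing failures depend on birth date. In mice, small injections predominantly capture E13.5 neurons and omit an earlier, non-callosal E12.5 cohort. Misfiling an equivalent rat cohort could flip the inferred sequence and suggest a false species difference.

We will therefore require callosal labeling for an IT call. The corpus callosum will be saturated with 0.5% fluorescent cholera toxin B before immature axons are eliminated, and contralateral cortex examined five days later. The endpoint is the proportion of BrdU-positive excitatory neurons containing callosal tracer, by layer and pulse day.

The mouse settings, P5 and about 460 nl at each of two sites, are only starting points for rats. Pilots will compare injection ages, verify confinement to the tract at two hours, and raise the volume until deep-layer labeling plateaus. Brains with sparse upper-layer labeling will be excluded.

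Some pups will also receive a different color in the peduncle, which should show almost no overlap. Neurons carrying neither color will remain unclassified pending marker staining, including TLE4.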